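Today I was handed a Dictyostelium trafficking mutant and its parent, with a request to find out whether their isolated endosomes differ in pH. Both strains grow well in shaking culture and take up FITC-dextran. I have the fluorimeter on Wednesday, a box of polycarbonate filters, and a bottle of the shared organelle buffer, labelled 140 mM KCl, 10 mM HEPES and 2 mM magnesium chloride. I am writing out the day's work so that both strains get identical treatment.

Identical treatment will not help if it neutralizes both samples. With monovalent ions much over 25 mM, Dictyostelium endosomes can gather into clumps and lose their protons, probably in exchange for the surrounding cations. The shared buffer could erase a real difference, and I cannot count on ATP to recover it afterwards.

My first job is therefore a fresh bottle containing 210 mM sucrose, 20 mM HEPES free acid, 6 mM each of K₂SO₄ and NaCl, and 1 mM MgCl₂. I will add 1 mM dithiothreitol that morning. The salts already supply 18 mM potassium and sodium, so I must use Tris for the adjustment to pH 7.3.

On Wednesday, I will give both exponential cultures two hours with 2 mg/ml FITC-dextran and wash off the free label. Each cell pellet gets five volumes of my buffer, five minutes on ice, and two trips through a 5 µm filter.

Next come the clearing spins at 4 °C, keeping the supernatant each time: 1,000×g for five minutes, 2,000×g for ten, and 4,000×g for another ten. Ten minutes at 20,000×g will bring down the endosomes. I will resuspend them in my buffer supplemented with 1 mM ATP and 10 mg/ml BSA, then go straight to the instrument. I will avoid density gradients and any dilution of the sucrose, since either can sacrifice acidity. Freezing would add nearly half a pH unit.

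I will excite at 494 and 450 nm, collect at 518 nm, and convert the ratios using pH standards. The parent should read in the low sixes. Finally, 2 µM nigericin should move both strains to about the buffer's pH.

The salt limit is only a rough guide, and other groups' experience varies. On Tuesday I will take the parent through several KCl concentrations, balancing osmolarity with sucrose, to see whether pH or clumping changes in my hands.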